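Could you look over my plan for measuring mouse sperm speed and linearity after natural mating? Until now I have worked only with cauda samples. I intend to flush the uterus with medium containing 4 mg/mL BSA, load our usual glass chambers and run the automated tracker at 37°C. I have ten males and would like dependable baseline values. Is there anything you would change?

Most freshly ejaculated mouse sperm stick to glass by their heads even in BSA, unlike your cauda samples. Their tails keep moving, so the tracker may include them and understate both progression and linearity. Discarding them could leave an unrepresentative baseline, so I would change the chamber surface.

Dip warm, clean slides and coverslips in molten 0.5–1% aqueous agarose, drain and dry. Assemble them with the films inside and 100 µm spacers, wet with 37°C medium and remove the excess.

Above all, test this on a fresh uterine flush, because the recipe is not established for these samples and cauda sperm hardly stick anyway. Run coated and plain chambers side by side, scoring motile cells as free, sometimes attached or always attached. Look for no more than about one in ten attached, with tails still vigorous. If you miss that target, check the film for holes or try poly-HEMA.

Keep the time from mating to filming short and constant. Base your values on tracks without attachment, and give each male's attached fraction alongside them.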